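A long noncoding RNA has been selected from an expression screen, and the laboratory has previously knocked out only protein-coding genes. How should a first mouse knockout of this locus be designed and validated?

I would usually start with a small promoter deletion and plan a polyadenylation insertion as a second allele. Frameshifts will not reliably disable a lncRNA, and any phenotype could come from the RNA, the act of transcription or a DNA element within the locus.

1. Define transcript starts and ends on both strands in the relevant tissue using stranded RNA-seq, CAGE data and RACE, since alternative promoters often defeat these knockouts. Check coding potential, overlapping genes, enhancer marks and CTCF sites.

2. Choose the allele. For an isolated promoter, delete about 0.5 to 2 kb around the start site with flanking guides. If it is shared or overlaps an enhancer, begin instead with a triple polyadenylation cassette early in the transcript, which preserves the DNA. Whole-locus deletion suits small, isolated genes, but is the hardest to interpret. It can also remove termination signals on either strand while sparing unannotated promoters, letting new transcripts run into neighbors, even divergent ones.

3. Test the design in cells that express the RNA, then electroporate Cas9 ribonucleoprotein into zygotes of your usual inbred strain. Cassette insertions generally need microinjection or an AAV donor.

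4. Establish two independent lines. Founders are often mosaic, so sequence the junctions and check copy number in the F1 generation, then backcross at least twice.

5. Confirm RNA loss in homozygotes by RT-qPCR at several positions, using DNase treatment and no-RT controls, and aim for over 90% reduction. Plot stranded RNA-seq coverage through both flanking genes in wild type and mutant to reveal readthrough or new start sites, which gene counts hide.

6. Measure genes within about 1 Mb, and phenotype littermates of both sexes from heterozygous crosses, blind to genotype. If readthrough reaches a neighbor, its change may be an artifact of the allele.

7. Test the mechanism. Rescue by a distant transgene supports an RNA acting in trans. In hybrids with CAST/EiJ, a neighbor changing only on the mutant chromosome indicates cis action. A phenotype seen with deletion but not with efficient termination points toward a DNA element, once readthrough is excluded.

Before ordering mice, spend a few weeks on antisense gapmers and CRISPRi in a relevant cell type, because the results can guide both allele choice and phenotyping.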